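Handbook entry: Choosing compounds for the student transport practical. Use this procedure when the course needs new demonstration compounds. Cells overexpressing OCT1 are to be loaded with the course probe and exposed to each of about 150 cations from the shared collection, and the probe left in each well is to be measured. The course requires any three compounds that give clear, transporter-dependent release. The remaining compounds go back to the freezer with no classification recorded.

Use the ordinary counterflow screen. It can mislead when negatives are read as non-substrates, since some substrates slow efflux, as sumatriptan does with dobutamine in OCT1-overexpressing HEK293 cells. Here any three hits will serve and the rest receive no verdict, so missing such a compound does no harm.

1. Load the cells with 1 µM probe for 60 minutes, keeping conditions uniform so that wells start alike.
2. Wash twice with 37 °C buffer, because leftover outside probe would distort the reading.
3. Add each compound at 10 µM. Include buffer-only wells on every plate to measure baseline loss.
4. Stop all wells after two minutes and measure the remaining probe. Equal timing keeps the wells comparable.
5. Divide each treated value by the buffer value and rank from lowest upward, since a low ratio means faster release.
6. Repeat the leaders alongside similarly loaded empty-vector cells, to confirm that release depends on OCT1.
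7. Adopt the three clearest confirmed hits, and put the others away without further testing.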